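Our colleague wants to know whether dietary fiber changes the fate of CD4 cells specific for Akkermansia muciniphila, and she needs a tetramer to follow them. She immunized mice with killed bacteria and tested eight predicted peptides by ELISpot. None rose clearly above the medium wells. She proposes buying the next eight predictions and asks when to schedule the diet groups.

Immunizing with bacteria and recalling with peptides is customary, but it can miss usable epitopes, probably because each attracts few responders. She should keep her eight and postpone the diets. She should prime separate groups with each peptide in adjuvant, then offer the expanded CD4 cells presenting cells with either peptide or whole killed bacteria, the latter testing natural processing. Both responses, minus medium counts, must surpass those from adjuvant-only animals. Experience with this design is limited, so the diet work should begin once a tetramer distinguishes colonized from sham mice.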